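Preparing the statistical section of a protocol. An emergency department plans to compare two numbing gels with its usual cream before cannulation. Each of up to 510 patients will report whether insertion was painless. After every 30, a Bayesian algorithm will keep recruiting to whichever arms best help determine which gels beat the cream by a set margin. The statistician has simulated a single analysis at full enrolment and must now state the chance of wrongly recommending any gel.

Quoting the single-analysis figure would probably understate that chance. The algorithm drops arms by expected loss, which can lift familywise error above target despite an identical total and final criterion. If the cream starts badly by chance and its arm closes, both gels face an unfairly weak comparator. A gel closed after a fortunate start likewise keeps its advantage. These frozen estimates are the suspected cause, not a demonstrated one.

Use the existing simulation only to establish that power is sufficient and some type I error remains available. Rerun it with dropping, 510 patients and no true differences. Add 30 patients to the first stage repeatedly until the proportion of runs recommending any gel meets the target. Then verify power under a worthwhile effect.

Early stopping is calibrated afterwards. Retain each stage's preferred decision and predicted gain in the probability of a correct decision, in both scenarios. Find the largest threshold for which stopping at or below that gain preserves both targets. The protocol should report error rates from a fresh simulation of this complete design, since a first-stage size suited to another trial may not transfer.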